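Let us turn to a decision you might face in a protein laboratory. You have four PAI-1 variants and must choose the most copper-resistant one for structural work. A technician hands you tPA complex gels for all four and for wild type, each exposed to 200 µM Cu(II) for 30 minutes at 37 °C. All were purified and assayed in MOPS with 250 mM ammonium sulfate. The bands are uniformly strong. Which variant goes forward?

Gels like these arise when the buffer chosen to preserve PAI-1 follows it into the assay. High ammonium sulfate shields even wild type from copper, so you cannot rank anything yet. Its midpoint exceeds 1000 µM at 250 mM salt, against roughly 150 µM at 100 mM. Keep your stocks cold in high salt, exchange into 100 mM just before exposure, and confirm that wild type now responds. Then measure each protein's half-life with and without copper, because variants may differ in baseline stability. Only then should you choose.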